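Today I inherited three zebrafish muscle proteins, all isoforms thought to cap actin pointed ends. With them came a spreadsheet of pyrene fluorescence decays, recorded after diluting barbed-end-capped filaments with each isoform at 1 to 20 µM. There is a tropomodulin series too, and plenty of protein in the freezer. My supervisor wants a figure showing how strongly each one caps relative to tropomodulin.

The natural first move is to fit the decays and plot the midpoints as affinities. But those traces only tell me how well each isoform retains subunits. A protein might obstruct arriving monomers while barely holding the terminal ones, although that mechanism is unproven. Tropomodulin does both jobs at similar concentrations, whereas other cappers can be a hundredfold or more better at blocking growth. My figure could come out backward.

So I need growth curves first. I'll preincubate each protein, tropomodulin included, with 0.8 µM F-actin and 8 nM capping protein. Then I'll add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and take initial slopes.

The dose range matters most. Even 1 µM could be saturating, so I'll begin near 1 nM and climb past the midpoint. I'll fit slopes relative to the no-candidate control to 1 − A·c/(K + c), with concentration c, maximal inhibition A and midpoint K.

The figure gets two panels, showing apparent dissociation constants for growth and half-maximal concentrations for loss. The precedent covers only one family, so my isoforms may prove weak in both.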